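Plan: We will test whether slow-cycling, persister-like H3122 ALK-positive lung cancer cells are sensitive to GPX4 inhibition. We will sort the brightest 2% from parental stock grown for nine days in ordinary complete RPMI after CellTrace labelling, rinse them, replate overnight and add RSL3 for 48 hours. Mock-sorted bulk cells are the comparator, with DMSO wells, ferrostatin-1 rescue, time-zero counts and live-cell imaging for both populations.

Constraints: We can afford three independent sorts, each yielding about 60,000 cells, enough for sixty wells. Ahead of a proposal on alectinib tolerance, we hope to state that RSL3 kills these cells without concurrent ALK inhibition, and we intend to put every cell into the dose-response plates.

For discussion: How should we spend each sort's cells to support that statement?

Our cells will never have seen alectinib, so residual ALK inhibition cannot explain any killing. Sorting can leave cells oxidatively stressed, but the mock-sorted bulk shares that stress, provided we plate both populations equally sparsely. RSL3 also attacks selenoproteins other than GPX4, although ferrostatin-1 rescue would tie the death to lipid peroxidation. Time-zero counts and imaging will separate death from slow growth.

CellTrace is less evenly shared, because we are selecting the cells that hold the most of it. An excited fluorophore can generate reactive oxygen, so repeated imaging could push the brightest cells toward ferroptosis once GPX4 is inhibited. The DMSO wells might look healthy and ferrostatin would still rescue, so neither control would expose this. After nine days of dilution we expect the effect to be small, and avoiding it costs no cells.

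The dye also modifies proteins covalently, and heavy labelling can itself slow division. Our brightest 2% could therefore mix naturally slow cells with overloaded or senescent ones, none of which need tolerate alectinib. We can handle that by describing them as drug-naive, label-retaining cells and leaving tolerance for the proposal to test. What matters now is whether ALK could be inhibited while RSL3 is acting. That would be a real concern in persisters made with alectinib, where retained drug might survive rinsing and overnight replating. Ours go from parental stock through ordinary RPMI to the sorter, so the condition is met without spending a single cell on it.

All sixty wells can go to the planned plates, at 1,000 cells each. Eight RSL3 doses in quadruplicate take 32, DMSO and time-zero counts take six each, and the last sixteen cover ferrostatin-1 alone and with three doses across the expected killing range. We will mirror this with bulk cells, image without exciting CellTrace and count each sort as one replicate. If RSL3 drives live counts below their starting values and ferrostatin-1 rescues them, we can state that it kills these cells without concurrent ALK inhibition.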